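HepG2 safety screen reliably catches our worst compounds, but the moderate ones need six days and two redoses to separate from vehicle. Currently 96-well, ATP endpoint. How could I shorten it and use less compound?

I'd move to 384-well plates and try an earlier stress readout, since ATP often falls late. Start with 1,000 to 2,000 cells in 25 to 30 µL, which cuts compound per dose about fourfold. Dose once, then measure caspase 3/7 at 24 and 48 hours, or image nuclear count and mitochondrial potential at 48 to 72 hours. Fill the edge wells with buffer to limit evaporation.

If these are oligos, slow uptake is the likely bottleneck, and transfecting at 1 to 100 nM should save both time and material. For small molecules with suspected mitochondrial effects, glucose-free medium with 10 mM galactose forces reliance on respiration and often reveals toxicity within 24 hours. It may also expose LNA gapmer toxicity over two to five days, using 10% FBS and 9 mM added calcium chloride for uptake.

Before switching, run known severe, moderate and clean compounds in both formats to confirm that the moderate ones still separate.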